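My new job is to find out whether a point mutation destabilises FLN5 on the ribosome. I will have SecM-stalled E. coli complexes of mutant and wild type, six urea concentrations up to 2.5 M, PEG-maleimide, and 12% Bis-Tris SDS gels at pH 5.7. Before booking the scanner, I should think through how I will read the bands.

I mustn't expect straight rows. These peptidyl-tRNAs run lower after intermediate urea, SDS notwithstanding, and that is no evidence that my mutant has unfolded or been cut. The dip depends on the tRNA and disappears with RNase A. So once labelling is quenched, I'll digest a portion of each sample and load it next to the undigested portion to identify the bands. Fixed-height boxes could miss signal, so I'll position mine lane by lane and compare the two constructs by labelled / (labelled + unlabelled).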